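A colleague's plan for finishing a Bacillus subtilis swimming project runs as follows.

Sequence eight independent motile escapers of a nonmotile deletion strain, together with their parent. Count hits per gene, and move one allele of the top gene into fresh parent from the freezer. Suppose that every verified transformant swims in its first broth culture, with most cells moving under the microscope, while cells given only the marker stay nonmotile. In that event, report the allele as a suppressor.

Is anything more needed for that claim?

The plan supports the claim as written.

Counting hits can mislead when the selection also acts on normal cells and recurrence is the only evidence. In Listeria monocytogenes EGD-e, for instance, soft agar yields fliM mutations both in escapers of an rsbX deletion and at the edges of wild-type colonies, while the probable suppressors are spread over several SigB-pathway genes. A claim resting on a tally would therefore call for sequencing wild type from the same selection and grouping the escapers' changes by pathway.

Here the tally only nominates a candidate, and the claim rests on the transformants. They carry the allele alone in an unselected parent, and most of their cells swim in the first culture. Rare new mutants could not account for that in every transformant, and the marker control stays nonmotile. Even if the same allele also helped wild type spread, it would still be sufficient to restore swimming in this mutant. Sequencing selected wild type could not overturn that conclusion.

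Go ahead, and on that result report the allele as a suppressor.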